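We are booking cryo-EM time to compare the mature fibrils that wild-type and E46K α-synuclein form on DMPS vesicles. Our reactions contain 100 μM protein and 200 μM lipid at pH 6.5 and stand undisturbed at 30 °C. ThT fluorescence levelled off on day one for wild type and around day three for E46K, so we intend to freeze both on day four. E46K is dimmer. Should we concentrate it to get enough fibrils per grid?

E46K levelling off on day three stands out, because on DMPS that is probably just the first of up to three rises. The last can arrive around two weeks in, leaving it upwards of fifty times brighter than wild type. Day-four grids could capture an intermediate, however much you concentrate it.

Choose your freezing date from a longer incubation. Follow both proteins for a minimum of 400 h, with room for 600 h, in foil-sealed nonbinding plates with 0.01% sodium azide. Hold wild type's plateau beneath 1% of detector capacity so saturation cannot pass for maturity.

Get a baseline circular dichroism spectrum, then examine spare wells by circular dichroism and electron microscopy at 200, 400 and 600 h. Even wild-type fibrils can keep widening behind an unchanging trace.

Freeze at matched ages, after 400 h and once both traces have stayed level for about 100 h. That margin is a judgment call, so compare successive structural samples and label grids by age. Reproduce the late rise with another protein preparation before committing microscope time.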